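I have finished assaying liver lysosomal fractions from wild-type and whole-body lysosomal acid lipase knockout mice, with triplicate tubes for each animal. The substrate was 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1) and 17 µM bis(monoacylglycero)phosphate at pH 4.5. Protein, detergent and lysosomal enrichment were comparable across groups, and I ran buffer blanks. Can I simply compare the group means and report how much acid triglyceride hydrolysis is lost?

Yes, you can. That comparison becomes misleading when phosphatidylcholine is the sole emulsifier, because lysosomal acid lipase then works poorly and other lipases can make a knockout appear normal. Your substrate contains phosphatidylinositol and bis(monoacylglycero)phosphate, which supply the negative charge the enzyme needs. The ordinary analysis therefore applies.

Subtract the blanks and convert each reading to fatty acid released per hour per milligram of protein. Average the triplicates so that each mouse contributes one value. Plot those values by genotype, and compare the groups with Welch's t test, provided the distributions look reasonable.

Give both means in absolute units, along with their difference and its 95% confidence interval. For the percentage lost, calculate 100 × (1 − knockout mean/wild-type mean).

Some hydrolysis may remain in the knockouts, which is unsurprising because liver has additional acid lipase activity. State the substrate composition in your methods, as the percentage applies to those conditions, and go ahead with the data you have.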